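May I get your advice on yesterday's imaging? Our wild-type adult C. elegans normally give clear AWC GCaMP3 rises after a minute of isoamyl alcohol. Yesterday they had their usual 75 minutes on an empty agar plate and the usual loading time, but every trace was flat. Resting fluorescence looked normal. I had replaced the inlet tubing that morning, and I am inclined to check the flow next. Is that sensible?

Yes, start with the flow. Flat averages can be normal in adults taken directly from food, but yours had 75 minutes without it, an interval that ordinarily works for you. Run dye through the odor line and confirm that the stream reaches the nose position and clears at the switch. Fix any bubbles, leaks or swapped connections, flush the line, and make fresh odor solution. The feeding effect is inconsistent between labs, so rely on your own established interval and check that the response returns with identically prepared worms.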